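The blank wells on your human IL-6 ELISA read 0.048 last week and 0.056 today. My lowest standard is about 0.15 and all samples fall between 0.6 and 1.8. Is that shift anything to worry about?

No, that shift is nothing to worry about. A difference of 0.008 OD is ordinary variation between runs, and both values are typical of a clean blank with TMB. Small differences in development time, room temperature or washing easily account for it.

Your lowest standard is still about 0.09 above the blank, and the shift is only about 1% of your weakest sample's signal. You can analyse the plate as usual:

1. Subtract today's mean blank from today's standards and samples.
2. Fit this plate's own standard curve with a four-parameter logistic model, and check that the standards back-calculate to within about 20% of their nominal values (25% for the lowest).
3. Confirm that duplicate CVs are under about 15% and any controls are in range.
4. Make sure the samples near 1.8 sit below your top standard, then apply any dilution factors.

Blanks would only deserve attention if they climbed steadily over several runs or reached about 0.1, where they would start to crowd your lowest standard. In that case, make fresh wash buffer, check that the wells empty fully and make sure the TMB is colourless before use.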